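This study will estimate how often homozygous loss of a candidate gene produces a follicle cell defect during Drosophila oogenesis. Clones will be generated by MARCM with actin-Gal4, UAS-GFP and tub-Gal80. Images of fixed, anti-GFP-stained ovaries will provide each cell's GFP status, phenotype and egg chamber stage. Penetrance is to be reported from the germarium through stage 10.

The primary analysis will stop at stage 5 and include control clones. From stage 6, one set of such stocks shows apparently leaky GFP, of undetermined cause, which could lower apparent penetrance. Ours may differ, so a later stage will qualify if identically processed FLP-free controls with equal Gal80 dosage remain dark.

Remaining stages will be scored by loss of ubiquitin-driven nuclear RFP. Because damage can remove both marker and other staining, we will dissect gently, pipette only fixed tissue, look for twin spots and exclude damaged patches.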